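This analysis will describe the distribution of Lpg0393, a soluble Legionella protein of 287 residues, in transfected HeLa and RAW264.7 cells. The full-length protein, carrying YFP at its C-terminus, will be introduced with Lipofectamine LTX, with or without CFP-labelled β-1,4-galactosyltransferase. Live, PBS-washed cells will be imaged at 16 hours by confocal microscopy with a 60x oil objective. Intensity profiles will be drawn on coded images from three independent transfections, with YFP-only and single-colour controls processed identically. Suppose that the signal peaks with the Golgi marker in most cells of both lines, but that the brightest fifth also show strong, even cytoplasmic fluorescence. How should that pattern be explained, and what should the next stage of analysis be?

A soluble protein that associates with the Golgi depends on a finite supply of partners or lipid sites there. At low expression, much of it can bind. As expression rises and those sites fill, the excess stays in the cytosol. Transient transfection gives a very wide range of expression, so both patterns can readily appear in one dish.

One alternative is that the diffuse signal is YFP cleaved from the fusion. To explain strong cytoplasmic fluorescence, free YFP would have to be a substantial share of the total, and a constant cleaved fraction would give a similar relative haze in dim cells. Its restriction to the brightest cells favours saturation. Free YFP also enters the nucleus more readily than a fusion of roughly 60 kDa, so your YFP-only control gives a useful clue, and an anti-GFP blot would check directly.

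Another is that the brightest cells merely look uniform because the detector is clipped or their Golgi has dispersed. Clipping can be checked from the raw pixel values. Golgi disruption by an overexpressed effector is possible, but would usually leave fragments or a reticular pattern and would show in the CFP channel. Neither would undermine the localisation seen in the majority.

The likeliest explanation is that Lpg0393-YFP associates with the Golgi in both lines, with surplus protein accumulating in the cytosol at high expression. Next, quantify this in unclipped images by plotting each cell's Golgi-to-cytoplasm ratio against its total YFP, using CFP to define the Golgi. The ratio should fall as expression rises, while YFP alone stays near one. Base the localisation on low and moderate expressers, and report the bright fifth separately. N- and C-terminal truncations, compared at matched expression, would then be a sensible way to map the targeting region.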